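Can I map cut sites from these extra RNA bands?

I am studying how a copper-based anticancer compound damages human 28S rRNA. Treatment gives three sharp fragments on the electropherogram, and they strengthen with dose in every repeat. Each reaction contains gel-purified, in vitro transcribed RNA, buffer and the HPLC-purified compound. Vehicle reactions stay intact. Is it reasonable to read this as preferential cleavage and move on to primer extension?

Yes, go ahead. Sharp rRNA bands call for a Mycoplasma test when they come from drug-treated cell cultures, where infection can replace the usual diffuse degradation with a tidy pattern. Your RNA was transcribed and treated in a tube, so there are no cells to be infected.

Reproducible, dose-dependent fragments support preferential cleavage here. Use their sizes to place primers, run the extension products beside a sequencing ladder, and include vehicle-treated RNA to identify natural polymerase stops. Stops that strengthen with dose and match the fragment sizes are your candidate sites.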